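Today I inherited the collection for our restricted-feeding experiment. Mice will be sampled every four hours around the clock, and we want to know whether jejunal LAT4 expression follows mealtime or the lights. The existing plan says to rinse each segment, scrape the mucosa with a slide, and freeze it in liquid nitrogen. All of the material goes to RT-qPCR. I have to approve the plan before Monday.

I should get each scraping frozen immediately and keep it frozen until it meets denaturing lysis reagent. That protects the RNA, which is what I am measuring.

I did pause at LAT4 and scraping in the same plan. When the protein is wanted for a Western blot, scraped mucosa can be too degraded to use, probably because torn cells mix with digestive proteases. That job calls for washing the gut and releasing villi in cold EDTA. Here, every sample goes to RT-qPCR, and cleavage of the transporter has no bearing on its transcript count. A longer isolation would add handling at every time point for no benefit.

I'll approve the plan. We will rinse with ice-cold PBS, scrape the same region with consistent pressure on a chilled surface, and snap-freeze in RNase-free tubes for storage at −80°C. After extraction I'll check RNA integrity and normalise to reference genes that hold steady across the day. My conclusions will be about LAT4 mRNA.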